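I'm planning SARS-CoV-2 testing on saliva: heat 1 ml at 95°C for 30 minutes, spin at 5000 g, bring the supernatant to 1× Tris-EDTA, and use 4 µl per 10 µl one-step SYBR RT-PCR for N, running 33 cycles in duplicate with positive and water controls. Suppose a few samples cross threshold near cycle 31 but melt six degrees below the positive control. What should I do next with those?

SYBR reports any double-stranded DNA, so a crossing at cycle 31 tells me only that something amplified. A late product melting six degrees low is most likely primer dimer or a short off-target product from the abundant human and bacterial nucleic acid in saliva. Clean water controls would not exclude either, since dimers arise sporadically and water lacks that background.

Could it be the true amplicon with a shifted melt? Crude saliva makes up 40% of the reaction, so its salts could move the peak, and the roughly 0.4 mM EDTA will bind a little magnesium. I would expect shifts of roughly a degree or two, though, and a variant with one or two substitutions would usually shift it by about a degree or less. Neither plausibly explains six degrees, especially if other saliva positives melt normally.

Could a weak infection be hiding behind the artefact? That is possible, because a competing product consumes reagents, saliva can inhibit the reaction, and stopping at 33 cycles leaves little room for low copy numbers. The wrong peak is no evidence of virus, but these wells are less convincing negatives than flat traces would be. I would check whether the duplicates agree and whether there is a shoulder at the control's melting temperature.

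I would record these as probable nonspecific amplification, not call them positive, and retest them before reporting. I would repeat in duplicate, ideally on extracted RNA with a probe-based assay or a second viral target, including a human RNase P control and an aliquot spiked with positive RNA to check inhibition and melt position. If no correct product appears and the controls work, I would report not detected. A confirmed specific product would make the sample positive, and failed controls or continued ambiguity would call for fresh saliva.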